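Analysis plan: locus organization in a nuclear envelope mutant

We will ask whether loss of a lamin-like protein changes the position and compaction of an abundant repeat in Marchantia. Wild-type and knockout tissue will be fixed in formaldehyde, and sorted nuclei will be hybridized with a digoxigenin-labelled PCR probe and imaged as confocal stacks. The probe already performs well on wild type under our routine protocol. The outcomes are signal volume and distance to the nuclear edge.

Fix both genotypes in 0.1% formaldehyde as the starting condition (125 µL of 16% stock in 20 mL final volume). Fixation that suits wild type can abolish the signal in a mutant, even at a high-copy repeat, so our existing slides do not validate the routine protocol.

Before collecting outcomes, pilot 0.1%, 0.3% and 1% in each genotype, all for 30 minutes under vacuum at one temperature. Calculate detection as intact nuclei with signal divided by all intact nuclei examined. Include diffuse signals, because requiring bright spots could exclude the most altered nuclei. Adopt one concentration that gives high, comparable detection and intact DAPI outlines. The pilot is necessary because support for 0.1% is qualitative and limited to one repeat.

If the knockout stays blank, probe chromosome spreads fixed in 3:1 ethanol and acetic acid. Signal there excludes target loss and points to preparation.

Check that lightly fixed wild type keeps its usual pattern, and compare nuclear size and shape before and after hybridization in both genotypes. Compare volumes and distances only between samples fixed alike, reporting detection rates alongside them.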